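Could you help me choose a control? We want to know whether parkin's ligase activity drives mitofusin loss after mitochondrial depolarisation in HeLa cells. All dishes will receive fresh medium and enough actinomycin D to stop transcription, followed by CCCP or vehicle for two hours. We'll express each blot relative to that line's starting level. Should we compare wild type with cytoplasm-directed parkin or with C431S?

Whenever a mutant stands for the loss of just one activity, I ask what else might go with it. Parkin also represses genes, and C431S impairs that repression for cyclins A and B. Recovery of a protein's steady-state level can therefore be wrongly credited to lost degradation.

For that to explain your time course, however, the lines would have to differ in how much message they make during it. Your actinomycin stops transcription in all of them, and normalising to time zero handles different starting amounts. Cytoplasm-directed parkin would still reach mitochondria with its ligase intact, so it wouldn't test your question.

Use C431S, expressed at the wild-type level. If CCCP accelerates mitofusin loss with wild type but not with the mutant, read that as a requirement for ligase activity.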